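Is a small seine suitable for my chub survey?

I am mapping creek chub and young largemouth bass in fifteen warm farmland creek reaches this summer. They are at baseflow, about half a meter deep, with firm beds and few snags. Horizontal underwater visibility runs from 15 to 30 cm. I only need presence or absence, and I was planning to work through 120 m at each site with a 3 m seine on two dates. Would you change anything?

Go ahead and seine. I would suggest snorkeling if you could see more than about 1 m underwater, since chub and bass in such water are often seen where a small net misses them. At your 15 to 30 cm, an observer could rarely get close enough to identify a fish, so capture is the right choice. Cover all wadeable habitat on both dates, recording clarity, depth, velocity and temperature. Murky water can lower seine detection too, so estimate per-visit detection p and add visits if the chance of missing fish in k visits, (1 − p)^k, remains high.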